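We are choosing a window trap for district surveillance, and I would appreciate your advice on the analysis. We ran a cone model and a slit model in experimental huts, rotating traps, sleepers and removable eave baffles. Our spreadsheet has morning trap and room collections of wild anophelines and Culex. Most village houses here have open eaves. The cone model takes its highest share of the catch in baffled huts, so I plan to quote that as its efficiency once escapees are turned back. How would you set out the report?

Lead with mosquitoes caught per hut-night, and hold back the statement about escapees until you have looked at those numbers. The share is trap/(trap + room). It can climb by some 20 points even as the trap catches fewer, provided the room collection falls faster. Baffles could do this by making the hut harder to enter, however well you rotated them.

1. Open with the counts. For each trap model and eave setting, show trap, room and combined catches. Treat female anophelines and Culex separately, as they may respond differently.

2. Give the effect of baffles on each count as a baffled-to-open ratio with its confidence interval, from a regression that includes hut, sleeper and date. Only the trap ratio says whether the cone model caught more.

3. Show where the higher share came from. Divide the pooled trap ratio by the pooled room ratio to recover the share's odds ratio. When the first is near one and the second is well below one, the room accounts for most of the change.

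4. Offer a mechanism last. A larger trap catch with a maintained or increased combined catch makes turned-back escapees a credible explanation. A similar or smaller trap catch with a reduced room catch should be described as fewer mosquitoes found indoors, without evidence of improved capture. If the combined catch also fell, mention hindered entry as a possibility that you did not measure.

5. For the district's expected performance, compare the two models with open eaves, since that matches your villages. Note that mosquitoes which left uncounted are excluded.

Support for the entry explanation is limited, and results differ from one laboratory to another. Test it against your own totals for each model and mosquito group, and remember that a wide interval around the trap ratio does not rule out a true increase.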